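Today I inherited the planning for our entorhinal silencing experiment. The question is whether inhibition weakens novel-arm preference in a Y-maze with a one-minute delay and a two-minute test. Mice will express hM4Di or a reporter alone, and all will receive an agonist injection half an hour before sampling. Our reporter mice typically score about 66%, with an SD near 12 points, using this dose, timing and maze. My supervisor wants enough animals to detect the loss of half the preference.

A hasty answer would get the cohort size wrong by marking the control mean down to 50–55% simply because the manipulation lasts into testing. That precaution belongs to optogenetic experiments that move light from sampling into the delay and test. There, even mice without an opsin can lose their preference, perhaps because flashes compete with exploration. Our inhibition comes from an injection, so nothing flashes during scoring. The baseline also includes the same drug and handling. I can plan in the normal way.

1. I will keep our score as novel-arm time divided by time in both goal arms, expressed as a percentage. Chance is 50%.

2. I will take 66% as the expected control mean and 12 points as the SD, since both come from the conditions I intend to use.

3. I will calculate the difference as D = f × (control mean − 50). My supervisor's target makes f one half, so D is 8 points and the inhibited group would average 58%.

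4. For 80% power at a two-sided 5% level, I need about 16 × SD²/D² animals in each group. That is 16 × 144/64, or 36 mice. I will add our usual allowance for poor expression and fix the exclusion rules beforehand.

5. I will randomise virus assignment, counterbalance the novel arm, give both groups the agonist, and have the videos scored blind. The old records serve only for planning, and the comparison will use controls run alongside the hM4Di mice.

6. I will confirm that those controls perform above chance, as I would in any preference assay. Then I will compare the groups and report the difference with its confidence interval.

Because the drug acts throughout the session, a deficit will not distinguish encoding from retrieval. That is acceptable for our question, so I will request 72 mice plus the surgical allowance.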